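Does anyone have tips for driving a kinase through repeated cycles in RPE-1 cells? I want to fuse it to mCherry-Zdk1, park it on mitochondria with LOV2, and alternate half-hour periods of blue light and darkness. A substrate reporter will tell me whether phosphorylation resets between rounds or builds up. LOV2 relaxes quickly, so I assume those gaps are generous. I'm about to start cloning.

The gaps are generous for LOV2 itself, but that doesn't mean your kinase will be back on the mitochondria. Any that stays loose could keep phosphorylating the reporter, and you would mistake that for buildup in the pathway.

Incomplete return does happen with GEF-H1(C53R) in transiently transfected U2OS cells. After long illumination, only around half recapture it, even with the redesigned anchor NTOM20-CCL-moxBFP-CCL-LOV2. I can't tell you whether that carries over to a kinase in RPE-1 cells. I'd still clone that anchor, because plain TOM20-LOV2 appears prone to clumping and weak recapture, admittedly on thin evidence.

Try a single cycle first and watch mCherry. Pick a cytosolic area outside the nucleus and mitochondrial clusters. It should brighten in the light, then fade toward baseline as the mitochondria refill. The share of cells that do this gives you a first idea of how many to image.

In the full experiment, apply that test to every cell in every dark interval. Ask whether phosphorylation resets only where the kinase was recaptured, and list the exclusions.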